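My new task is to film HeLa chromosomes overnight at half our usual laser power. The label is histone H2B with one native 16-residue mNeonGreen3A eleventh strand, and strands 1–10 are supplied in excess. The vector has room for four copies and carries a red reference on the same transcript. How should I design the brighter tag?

Adding copies raises the local concentration of something hydrophobic, and such material can gather into forms that no longer act. A plant extract can damage cell membranes less at high doses than at low ones, possibly because its harmful ingredients precipitate.

Here the material at risk is the strand itself. Four native copies yield only about 1.3 times the light of one, probably because they cling together. That wouldn't pay for halving the laser.

I'll delete the closing aspartate and both methionines from every repeat, and use five-residue glycine-serine spacers. Candidates will end in one or two added aspartates, with or without tyrosine at position 12. Single tags could all look fine, so I'll rank complete arrays, including the native one, by median green-to-red ratio.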